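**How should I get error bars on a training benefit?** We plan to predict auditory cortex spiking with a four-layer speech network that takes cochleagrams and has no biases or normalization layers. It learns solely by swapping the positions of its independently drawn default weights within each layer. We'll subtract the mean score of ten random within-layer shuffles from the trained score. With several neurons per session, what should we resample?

**Best answer:** An interval is only useful if the difference means what you intend, and yours treats a disordered model as an untaught one. That goes wrong when learning leaves something behind that becomes harmful out of place. Ordinary training typically enlarges weights, and shuffling those probably saturates units, losing information that default initialization preserves and inflating the apparent benefit.

This requires training to have changed the values, though, and yours only moves them. A random permutation of independent default draws is statistically just another default initialization, so your shuffles already are untrained networks.

Keep them, and compute each neuron's trained score minus its mean shuffled score on held-out sounds. Then bootstrap those paired differences by whole session, since neurons recorded together aren't independent.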